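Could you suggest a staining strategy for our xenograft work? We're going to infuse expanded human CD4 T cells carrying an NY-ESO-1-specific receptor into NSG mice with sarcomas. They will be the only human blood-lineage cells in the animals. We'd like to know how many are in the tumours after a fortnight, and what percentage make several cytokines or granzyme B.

Most people would start by gating on CD4, but that could miss donors. With mouse SMARTA cells in melanoma lung metastases, many donors lack CD4, and excluding them understates numbers and granzyme expression while exaggerating polyfunctionality. Whether human cells behave likewise is unknown, so check yours.

Harvest without CD4 selection. Gate live cells on human CD45, your equivalent of a congenic marker, setting the boundary with uninfused mice. Then plot CD4 in unstimulated samples. Unless the negative fraction is negligible, report counts and function for the whole graft and both subsets.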